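A fly geneticist would assume that a receptor locked in its active state either adds signal or does nothing. Yet I read that overproducing one in the larval wing pushes the signal below normal. It probably commandeers a co-receptor that the resident pathway needs.

A microbiologist might equally expect more fungus to give more colour when a bacterium induces pigment from across a plate. But lush growth barely colours, possibly because the inducer is spread among too many cells, and one might wrongly decide that nothing diffuses. In both, a missing response may reflect too much demand on one supply.

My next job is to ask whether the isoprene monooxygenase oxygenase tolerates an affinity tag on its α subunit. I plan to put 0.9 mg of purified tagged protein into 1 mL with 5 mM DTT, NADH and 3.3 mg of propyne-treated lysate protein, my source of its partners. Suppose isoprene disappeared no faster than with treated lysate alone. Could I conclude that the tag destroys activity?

I too would be raising demand while leaving supply untouched. My oxygenase resembles the overproduced receptor, or the abundant fungus, and coupling protein is probably what runs short. At about 0.27 mg per mg of lysate protein, even active oxygenase can fail to rescue. So I could not blame the tag, and might redesign a good construct for nothing.

Since surplus oxygenase can depress the whole reaction, I'll start near 0.1 mg per mg and bracket it, using 0.08, 0.17, 0.33 and 0.66 mg, with untagged protein alongside. If rescue still fails, I'll add equimolar ferredoxin and coupling protein. Only if the tagged protein alone stays silent, despite having its γ subunit and two irons per αβγ unit, will I hold the tag responsible.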